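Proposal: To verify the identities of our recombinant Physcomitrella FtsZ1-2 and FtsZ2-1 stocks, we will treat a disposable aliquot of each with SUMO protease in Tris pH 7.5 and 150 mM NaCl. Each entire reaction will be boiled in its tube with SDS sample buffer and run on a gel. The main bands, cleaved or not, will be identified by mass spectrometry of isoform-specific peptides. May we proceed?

Review: Confusing two similar proteins is the natural fear, but unique peptides distinguish them. I did consider the use of a general-purpose buffer on proteins with unusual needs, since material that precipitates is easily lost or misread. These isoforms aggregate at neutral pH and elevated salt, and an assembly experiment would call for sodium-free glycine buffer at pH 10. They may well aggregate in this digest.

That would matter if you kept only a supernatant, measured activity or needed complete cleavage. Here the whole sample is dissolved in hot SDS, so aggregated protein reaches the gel too, and its sequence is unchanged. Even uncut fusion yields the identifying peptides. Proceed with the buffer as proposed.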